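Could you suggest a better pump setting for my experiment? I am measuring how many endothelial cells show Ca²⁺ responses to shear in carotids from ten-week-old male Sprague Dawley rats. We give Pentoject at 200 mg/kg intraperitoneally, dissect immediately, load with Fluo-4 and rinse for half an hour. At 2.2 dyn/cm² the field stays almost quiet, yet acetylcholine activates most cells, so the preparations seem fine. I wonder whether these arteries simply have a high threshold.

Your shear should already recruit nearly every cell, so change the euthanasia first. Pentoject can block flow signalling long after rinsing. Applied acetylcholine still works, apparently because it substitutes for the acetylcholine that flow normally releases.

For your next few rats, use gradually rising CO₂ at the locally approved rate and confirm death by an approved neck-sparing method, such as femoral bleeding. Prepare fresh saline with 5 mM glucose and 2 mM pyruvate. Verify the delivered shear using 6ηQ/(wh²), entering viscosity in poise, flow in cm³/s, and channel width and fluid gap in cm. Stay at 2.2 dyn/cm² without agonist, repeat after 20 minutes, and finish with a separate 100 nM acetylcholine challenge. Report the percentage responding to each stimulus.

Only one laboratory's evidence supports this effect, so compare against your Pentoject preparations under matching conditions. If CO₂ restores responses, adopt it and set aside the earlier flow data. Should you need an injectable, Euthatal is a reasonable candidate, but document its manufacturer, batch and excipients and validate its flow response against CO₂ first.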